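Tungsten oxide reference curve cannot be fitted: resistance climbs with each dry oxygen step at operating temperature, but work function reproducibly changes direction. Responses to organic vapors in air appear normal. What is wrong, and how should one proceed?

Most likely the sensor is fine and the calibration's assumption is failing. The fit requires oxygen to change only band bending, and dry gas doesn't guarantee that. Undoped γ-WO3, at least when flame-made, can show this reversal while responding normally to vapors in air. The cause is uncertain, but oxygen may adsorb as molecules, changing surface dipoles and hence work function without a matching resistance change.

To check other causes, step oxygen up and down, holding one low step for several hours.

- Slow resistance drift and hysteresis point to lattice oxygen vacancies, which also shift electron affinity and the bulk Fermi level. Condition overnight in dry air, then use short excursions to lower oxygen, avoiding pure nitrogen.
- A reversal that weakens with longer drying suggests residual water changing surface dipoles. Dry both gases, check for leaks and keep total flow constant.
- If neither appears, repeat on a gold sample. A similar signal implicates the probe tip, which needs cleaning and conditioning or a blank correction.

If the reversal persists, report the oxygen series unfitted, since any slope would depend on the points chosen. Instead, step your vapor from below 1 ppm to tens of ppm in dry air at constant oxygen, and fit the work function change to ΔΦ = mkT ln(R/R₀), with R₀ in air. A straight line with m near one is consistent with barrier-controlled conduction. Dipole changes can hide in that slope, so estimate band bending changes as mkT ln(R/R₀) over a plausible range of m, including one and your fitted value. State that this assumes barrier-controlled conduction and constant donor density, and report the measured work function alongside it, since organic vapors can also reduce the oxide.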